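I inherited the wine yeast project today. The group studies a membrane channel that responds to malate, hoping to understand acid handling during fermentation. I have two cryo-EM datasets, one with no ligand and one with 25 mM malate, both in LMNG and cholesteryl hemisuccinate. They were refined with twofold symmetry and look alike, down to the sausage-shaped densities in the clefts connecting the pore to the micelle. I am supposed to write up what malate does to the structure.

My first impulse is to write "nothing," but was either site ever free? Both samples contain CHS, whose succinate resembles malate. With its sterol parked in a cleft, it could occupy the binding arginines and keep lipids plugging the pore. I cannot rely on 25 mM malate to win, because CHS is concentrated right around the protein.

I will look for sterol head groups touching those arginines today. What I chiefly need, though, is a fresh batch that never meets CHS, even during extraction. I will hold everything else constant and split it into malate and ligand-free samples.

The twofold symmetry also has to go, since it would average away a one-sided plug. All four datasets will get equally thorough classification on the pore and clefts. I will compare lipid occupancy and side chains, because backbone overlays could miss an unplugged minority.

The precedent is only one channel, and ours may differ. If omission makes no difference, I will try bilayers and voltage. Today's draft can say only that no malate-dependent change was detected with CHS present.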